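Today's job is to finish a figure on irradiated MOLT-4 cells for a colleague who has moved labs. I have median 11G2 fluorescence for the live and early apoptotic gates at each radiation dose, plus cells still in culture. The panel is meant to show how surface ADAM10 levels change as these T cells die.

These medians arise from antibody reaching its epitope, so they reflect access as well as amount. Phosphatidylserine on apoptotic cells probably draws the 11G2 site against the membrane, and staining can almost disappear while ADAM10 shedding activity climbs. That mechanism is unproven, so I need an independent measurement. I will sort intact cells by annexin V, surface-biotinylate equal numbers on ice, and compare mature ADAM10 in streptavidin pull-downs by denaturing immunoblot. A retained band would support masking, and a matching drop would support loss. Meanwhile, I can report only epitope accessibility.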